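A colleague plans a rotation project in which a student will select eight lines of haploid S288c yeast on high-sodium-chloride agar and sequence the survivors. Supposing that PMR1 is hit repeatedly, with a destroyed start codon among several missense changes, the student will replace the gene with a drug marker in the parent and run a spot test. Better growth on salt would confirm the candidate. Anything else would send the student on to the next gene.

This decision rule would discard the right gene. In this background, removing PMR1 makes cells more sensitive on high-NaCl agar, although evolved start-loss and missense alleles make them resistant. The replacement might disturb a nearby gene or remove something those alleles preserve.

The student should copy the start-codon mutation and at least one missense change individually into the parent's own PMR1 locus, matching any marker insertion in the wild-type control. Parent, edited strains, evolved clones and knockout then go side by side, in tenfold dilutions, on plain agar and on the exact salt recipe used for selection. Lithium plates and an ENA1 reporter are unsuitable substitutes, because the knockout and the evolved alleles respond in the same direction in both.

An edited strain that grows like its evolved clone shows that the allele is sufficient. If it falls short, backcrossing and sequencing pools of resistant and sensitive progeny is one route to the other contributors. Rewrite the project so that the point mutants decide whether PMR1 stays a candidate.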